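# Add a luminescent reporter in broth when screening for antibiotic producers in microplates

## An agar overlay can hide a potent producer

When you grow colonies in microplate wells and cover them with a luminescent reporter in agar, some potent producers leave a glowing rim of surviving reporter cells. A plate reader sums light from the whole well, so that rim can make you discard a real hit. Watch for this whenever you score an overlay by total light.

With a *Staphylococcus aureus* reporter, rims form around tyrothricin-producing *Brevibacillus parabrevis*. Across known strains, this reporter gives markedly more wrong calls in 1.5% agar than in broth.

A possible explanation is that hydrophobic antibiotics diffuse too poorly through agar to reach the edge. Broth might also help because this reporter is about tenfold dimmer there and so falls below the hit cutoff more easily.

## Keep the colonies on agar and add broth

Grow the colonies on agar for seven days at 30°C, then add 100 µL of reporter at 5 × 10^5 CFU/mL in broth. Nutrient broth works, and the choice of broth matters little. Read at 24 hours and again at 48 hours, which catches some producers missed earlier, although control separation can worsen.

## Score darkness, then confirm it

Co-culture can dim or brighten the reporter, so reduced light alone does not establish antibiotic production. A workable rule is to call hits only at or below the mean of reporter-free blanks plus four of their standard deviations.

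A nonproducer can come close to this cutoff, possibly by competing for nutrients. With *S. aureus* in broth, about half the hits can fail to give an inhibition zone on retesting, though either assay could be at fault. Screen in triplicate and confirm hits with an independent assay. Even in broth, this screen can miss weak producers.

## Choose the format for your reporter

Broth's advantage is not universal. With *Escherichia coli* Xen14, the format makes little difference to the error rate, for unknown reasons. The rim-forming producers above do not inhibit that reporter, so this does not clear agar for other combinations.

For a new combination, run known producers, including one making a hydrophobic antibiotic, alongside a fast-growing nonproducer, reporter-only wells and blanks in both formats. Read and image the plate at 24 and 48 hours, looking for rims. Screen in broth if producers reach background while the nonproducer stays well above it.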